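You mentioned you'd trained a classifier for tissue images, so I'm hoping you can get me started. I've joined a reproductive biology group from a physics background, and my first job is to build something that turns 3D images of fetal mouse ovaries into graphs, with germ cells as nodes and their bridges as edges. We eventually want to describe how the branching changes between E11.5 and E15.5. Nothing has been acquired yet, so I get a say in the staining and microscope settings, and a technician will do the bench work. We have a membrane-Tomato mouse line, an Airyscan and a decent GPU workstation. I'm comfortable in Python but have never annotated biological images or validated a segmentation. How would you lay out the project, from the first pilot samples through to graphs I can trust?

I'd build a small, hand-checked set of graphs first, then automate against it. I haven't trained a classifier myself, but existing tools cover most of this.

Define edges with RacGAP1. The standard bridge marker, TEX14, accumulates after bridges form and can miss roughly half at E12.5 but few by E14.5. Requiring it would break up early graphs and make maturation look like increased branching. Record TEX14 as an edge attribute, and measure the positive fraction at each age, since it may vary with antibody and staging.

Pilot three or four gonads each at E11.5, E13.5 and E15.5, sexing the youngest by PCR. Ask for whole mounts fixed in 4% paraformaldehyde for about two hours at 4°C, with two to three days in primary antibodies. Use DAPI, membrane Tomato, a germ cell marker and RacGAP1, adding TEX14 as a fifth channel or in place of DAPI in a subset. DDX4 is weak early, so test TRA98 too. Choose aqueous clearing to preserve Tomato, or boost it with anti-RFP.

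Start with a 40x to 63x immersion objective matched to the mounting medium, pixels of 0.1 µm or less and 0.2 to 0.3 µm z-steps. Image multicolor beads for channel alignment. If deep signal is poor, use 80 to 100 µm sections, accepting more truncated cysts.

In napari, annotate a few crops per age with TEX14 hidden, and have a biologist independently label some to establish human agreement. Fine-tune Cellpose on downsampled membrane and nuclear channels, keeping cells positive for the germ marker. Find bridges in the RacGAP1 channel at full resolution with a Laplacian of Gaussian detector, trying ilastik if background confuses it. RacGAP1 also marks midbodies and their remnants, so keep only rings, or bars in side view, that join two germ cells in 3D. Assign each bridge to those cells, review ambiguous cases by eye and build the graphs in NetworkX.

Validate on held-out embryos, reporting cell splits, merges, edge precision and recall by age and depth. Small errors compound: at 95% edge recall, a 16-cell tree survives intact only about 46% of the time. Simulate your measured errors to see which branching statistics hold up, and budget for manual correction. Cycles flag likely mistakes, because division should produce trees, and cysts touching the image boundary should be marked incomplete. Staining can't prove that a ring is open, so cross-check cyst sizes by sparse lineage labeling.

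Then freeze the pipeline and collect roughly five embryos per age across at least three litters, treating embryos as replicates and accounting for litter.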